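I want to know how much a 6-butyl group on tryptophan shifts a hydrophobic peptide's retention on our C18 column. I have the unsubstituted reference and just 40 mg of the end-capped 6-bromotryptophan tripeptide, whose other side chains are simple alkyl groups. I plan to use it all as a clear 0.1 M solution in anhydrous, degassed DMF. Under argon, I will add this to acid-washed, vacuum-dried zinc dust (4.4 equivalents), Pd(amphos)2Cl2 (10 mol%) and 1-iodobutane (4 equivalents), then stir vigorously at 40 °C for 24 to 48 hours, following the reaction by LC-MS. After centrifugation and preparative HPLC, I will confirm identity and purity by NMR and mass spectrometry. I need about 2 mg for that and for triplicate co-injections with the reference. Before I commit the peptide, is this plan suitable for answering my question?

You have a generous margin on material. Taking the peptide's molecular weight as roughly 500 to 550, 40 mg is about 75 micromoles, and complete conversion would give around 38 mg of product. You need an isolated yield of only about 5%, so even a mediocre coupling would answer your question.

The chemistry is a reasonable match for the substrate. Activated zinc inserts into primary alkyl iodides in DMF, and the resulting organozinc reagent can couple with an aryl bromide under palladium catalysis. Your indole and amide NH groups might consume some reagent, but alkylzinc halides are fairly tolerant of them, and you have an excess. The capped ends and alkyl side chains leave no free acid, amine or thiol to interfere, while the clear solution settles the immediate concern about solubility. These mild, weakly basic conditions also make substantial epimerisation unlikely.

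Could you isolate the wrong compound and still believe the result? Loss of bromine would give the unsubstituted peptide, and incomplete reaction would leave the bromide, but both are readily distinguished from the product by mass. Rearrangement to a sec-butyl group would escape that test and could alter retention. However, a primary butyl reagent generally favours the linear product, and your NMR will distinguish one terminal methyl triplet from the two methyl signals of the branched group. Preparative HPLC should remove the salts and ligand, and your purity checks cover the organic by-products.

The retention measurement is sound too. Co-injection puts both peptides through the same gradient, temperature and column condition, so drift between runs cannot masquerade as a butyl effect. Four extra carbons should give a clearly later peak, with the size of the shift specific to your mobile phase and method.

I can't promise a high yield, but I am fairly confident you will get 2 mg. A scouting reaction would use peptide and be harder to keep dry at that tiny scale, while LC-MS already lets you follow progress. Go ahead as planned.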